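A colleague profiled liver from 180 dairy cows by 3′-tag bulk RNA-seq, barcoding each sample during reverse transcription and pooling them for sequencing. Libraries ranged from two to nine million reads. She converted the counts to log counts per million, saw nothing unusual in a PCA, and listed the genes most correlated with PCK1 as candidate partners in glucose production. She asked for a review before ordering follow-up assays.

Pooled samples yield unequal read totals, and many genes' counts do not grow in proportion to those totals. Dividing by the total therefore leaves or introduces trends that can fabricate or conceal correlations, despite an unremarkable PCA.

Before ordering, she should calculate each normalized gene's Spearman correlation with log library size. Without dependence, about 95% fall within ±2/√n, here ±0.15. If many more lie outside, she should correct gene-wise, for example by regressing each gene on log library size, and rebuild her list from the residuals. Biology that tracks library size would also be removed.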